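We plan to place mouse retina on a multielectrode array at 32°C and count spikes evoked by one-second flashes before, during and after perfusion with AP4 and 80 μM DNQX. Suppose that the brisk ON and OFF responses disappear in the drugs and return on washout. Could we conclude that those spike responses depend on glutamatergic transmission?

Best answer: Using a drug to stand for absence can mislead when leftover activity is taken for an independent pathway. The inhibitor LDN-193189, for example, only partly blocks one branch of TGF-β signalling, which can make that branch look unimportant. In retina, 40 μM DNQX with L-AP4 and D-AP5 can leave hyperpolarization through long steps and bursts at offset, probably via GluK1 receptors. Labs get mixed results, so claims of complete silence need a voltage check with the GluK1 antagonist ACET at 1 μM.

Your claim, however, concerns array spikes after brief flashes, which your drugs can abolish without ACET. In the outcome you describe, there is no surviving response to misattribute, and a subthreshold remainder would not change the inference. Go ahead with your two drugs, and conclude that the flash-evoked spiking depends on glutamatergic transmission.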